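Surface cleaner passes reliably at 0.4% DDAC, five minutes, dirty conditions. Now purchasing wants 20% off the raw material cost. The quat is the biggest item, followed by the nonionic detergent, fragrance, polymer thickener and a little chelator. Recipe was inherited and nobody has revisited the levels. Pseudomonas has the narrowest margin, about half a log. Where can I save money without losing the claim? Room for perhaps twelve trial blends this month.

I'd keep the DDAC at 0.4% initially, cut the nonionic, fragrance and thickener, and spend a little more on chelator. Nonionic micelles tie up quat, so less detergent may improve the kill, while EDTA weakens the Pseudomonas outer membrane and counters hard water. Together they may earn you enough margin to trim the quat, which half a log doesn't yet justify.

An anionic thickener, or a preservative such as benzoate in a raw material, may also tie up quat. To check, include plain 0.4% DDAC at the same pH as a control in your first run. If it beats the product, add the suspects to it one at a time, and cut or replace whichever weakens it.

Cost the blends on paper first to see whether 20% is reachable without touching the quat. Then run them in stages, holding pH at its current value:

1. Use three blends for the easy savings. Halve the fragrance and cut the thickener by a third in all of them, with nonionic at 100, 75 and 50% of its present level. Less fragrance also needs less detergent to dissolve it.
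2. Use three to build margin. Take the cheapest blend that still cleans well and try double chelator, triple chelator, and double chelator with pH one unit higher, if surface compatibility and hazard labeling allow. Quats generally work better in alkaline conditions.
3. Use three to try 0.36, 0.32 and 0.28% DDAC in the best base, provided the margin has grown.
4. Keep three for one adjustment and two independent batches of the winner.

Screen against Pseudomonas at five minutes in dirty conditions, with the current product in every run. Test in triplicate, since half a log is within ordinary test variation, and add a shorter contact time to separate blends that all give complete kill. Check greasy soil removal, cling and hot and cold stability too, and make sure the thinner product keeps vertical surfaces wet for five minutes.

If you fall short, get competing quotes for the quat and nonionic, or go fragrance free. The final blend needs confirming against every claimed organism. Ask your regulatory contact before stage three, because changing the active level can trigger registration and testing costs that outweigh the saving.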